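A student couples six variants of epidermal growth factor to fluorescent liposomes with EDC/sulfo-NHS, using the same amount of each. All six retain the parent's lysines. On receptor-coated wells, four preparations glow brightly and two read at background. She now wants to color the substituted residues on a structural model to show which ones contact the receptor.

Repeat the comparison through one defined attachment site before mapping contacts.

**Why don't matching lysines suffice?** Other substitutions probably alter coupling yield or orientation, so a variant that still binds can appear dead.

**How should she repeat it?** She should give all six and the parent the same Avi-tag away from the binding face, biotinylate with BirA, remove free biotin, and load equal molar amounts onto one batch of neutravidin liposomes.

**What can she conclude today?** Two conjugates did not bind detectably. That does not yet identify any receptor contact.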